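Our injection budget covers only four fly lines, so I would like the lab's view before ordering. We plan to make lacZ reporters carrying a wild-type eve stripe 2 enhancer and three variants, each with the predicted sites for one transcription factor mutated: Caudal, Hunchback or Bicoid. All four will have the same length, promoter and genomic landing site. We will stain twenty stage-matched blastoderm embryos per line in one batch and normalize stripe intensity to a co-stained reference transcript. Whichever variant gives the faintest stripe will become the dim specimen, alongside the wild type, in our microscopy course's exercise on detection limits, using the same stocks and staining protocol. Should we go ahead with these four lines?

What the course needs from these lines is a reproducibly dim stripe beside a bright one. Mutating predicted sites can also disturb overlapping sites for other factors, and Caudal, Hunchback and Bicoid do not act independently on the enhancer. A faint stripe would therefore be weak evidence about any one factor's normal role. No such claim is being made, however, and a specimen that is dim for an unexpected reason serves the exercise equally well.

Differences could also enter between construct and signal, through chromosomal position, embryo age or staining. The shared landing site and promoter deal with the first, while stage matching and a single batch with a reference transcript deal with the others. If embryos vary by, say, 30 percent, twenty per line give a standard error of about 7 percent, enough to reveal substantial dimming. Two close variants might swap ranks by chance, but then either would do.

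A variant might lose its stripe altogether, which is quite plausible for Bicoid, a major activator of this enhancer. That would be evident on staining, and three variants give three chances of a weak but visible stripe. The choice is made after seeing the embryos, so it does not depend on predicting the strength of any mutation. Even a signal that disappears into the background is relevant to a lesson on detection limits.

The remaining question is whether the result will carry over to the classroom. The integrated reporters are stably inherited, and students will use the same stocks and staining protocol, so the property being selected is the very one they will observe. Overall brightness may drift between batches, but the wild type alongside provides the comparison, and a large difference should persist.

None of these concerns justifies changing the order. The design is likely to supply a useful dim specimen and measures exactly what is needed to choose it, so the four lines should go ahead as planned.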